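Anatomists use the antibody SMI-32 to recognize pyramidal neurons in macaque cortex. However, some large cells that it labels are probably interneurons, and their proteins can be wrongly listed as pyramidal unless an independent marker is checked. More generally, being typical of one population does not make a label exclusive to it.

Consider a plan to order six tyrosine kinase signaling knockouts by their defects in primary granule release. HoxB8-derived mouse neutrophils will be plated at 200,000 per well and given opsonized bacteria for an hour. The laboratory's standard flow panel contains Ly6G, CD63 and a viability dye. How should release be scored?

Scoring by one typical label would pool everything that bears it. Just as SMI-32 probably reaches beyond pyramidal cells, CD63 occurs on vesicles besides primary granules, so a severe defect could be ranked as moderate. Indeed, for some pathways but not others, CD63 may be only halved when myeloperoxidase (MPO) release is eliminated, probably because those vesicles keep moving. The analogy does not predict a second problem, which is that signaling knockouts can have less surface CD63 before stimulation.

Score released MPO, with unstimulated wells for every genotype. Pilot the stimulus, since MPO may only double. Then chill, spin and assay supernatants by ELISA, initially diluted 1:30 to 1:50. Express each knockout's increase over its own baseline relative to the wild-type increase, and order the lines on the average of at least three independent experiments.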